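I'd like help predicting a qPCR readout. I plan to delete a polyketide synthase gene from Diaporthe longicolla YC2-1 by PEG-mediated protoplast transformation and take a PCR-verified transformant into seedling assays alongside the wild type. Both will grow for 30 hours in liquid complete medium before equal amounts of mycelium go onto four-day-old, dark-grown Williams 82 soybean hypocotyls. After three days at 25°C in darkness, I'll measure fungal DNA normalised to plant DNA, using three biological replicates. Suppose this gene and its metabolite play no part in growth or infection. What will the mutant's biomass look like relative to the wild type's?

The ratio of fungal to plant DNA reflects how much mycelium was applied, how well it colonised the hypocotyl and how much plant DNA survived. If the gene and its metabolite contribute nothing to growth or infection, the deletion itself changes none of these. Any real difference would have to come from something else about the transformant or its inoculum.

One possibility is collateral change during protoplasting, transformation and regeneration. Point mutations, rearrangements and extra cassette insertions can occur, and PCR at the target locus would miss them. All three biological replicates would also share any such defect, since they come from one transformant. To alter the answer, however, the change would have to affect a function that matters for colonisation, and strongly enough to exceed the scatter of a seedling assay, which may be roughly twofold. Most incidental changes do not, and severe ones often show up as slow growth or abnormal colonies. Attenuation is therefore a minority outcome for a transformant that looks and grows normally.

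A second consideration is that qPCR also counts residual inoculum on the surface, which could compress a true difference. Here both strains receive the same culture conditions and are applied in equal amounts, so that contribution should be similar. Under the stated assumption, there is also no difference for it to conceal.

The mutant's biomass should be about the same as the wild type's, with a mutant to wild-type ratio near 1 and no consistent difference beyond replicate variation. Lesions should look similar too. If a reproducible reduction did appear, a second independent deletion strain or a complemented strain would show whether it belonged to the gene or to that particular transformant.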